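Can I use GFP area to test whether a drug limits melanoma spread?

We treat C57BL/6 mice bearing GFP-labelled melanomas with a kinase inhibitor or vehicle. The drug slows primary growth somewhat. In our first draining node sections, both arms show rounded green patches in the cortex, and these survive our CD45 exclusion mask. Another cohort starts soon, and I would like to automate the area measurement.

First establish what the patches are. Rounded cortical signal could be GFP held on follicular dendritic cells, whose lack of CD45 lets them through your mask. Such deposits need no metastasis and could conceal a working drug. This is known from tdTomato in one mammary model, so treat it as a possibility to test with GFP.

Co-stain for CD21/35 and IgD with DAPI. Green lattice that follows bright CD21/35 inside an IgD-defined follicle should go into its own measurement and stay out of the tumour total. Adjacent CD169 and LYVE-1 stains will help you discard granules in sinus macrophages.

Train the software on blinded annotations of intact, nucleated, GFP-filled cells without these markers, verified by z-stack near follicles. Across three or more separated levels, calculate 100 × summed confirmed tumour area / summed node area, and decide the positivity threshold beforehand.

Because your inhibitor slows growth, collect the next cohort at equal primary sizes. Otherwise, smaller tumours alone could explain fewer metastases.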